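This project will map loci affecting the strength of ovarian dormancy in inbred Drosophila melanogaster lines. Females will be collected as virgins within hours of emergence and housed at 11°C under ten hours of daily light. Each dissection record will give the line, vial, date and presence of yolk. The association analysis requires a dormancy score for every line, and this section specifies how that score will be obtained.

We will score depth and maintenance separately because arrest passes through a temporary window. Yolk is expected in approximately half of females during weeks 1–2, should be scarcest around week 3, and should reappear in approximately half by weeks 6–9 with no warming. A single late score would confuse lines that never arrested deeply with lines that arrested and resumed, potentially assigning loci to the wrong trait.

Every line will contribute at least four independent vials of ten at weeks 0, 1, 2, 3, 4, 6 and 9. Incidence, p, will be the fraction of the n females with any chamber at stage 8 or later. The lowest incidence after the initial rise will measure depth, and the increase from there to week 9 will measure loss of arrest. The expected schedule has only one laboratory behind it, so we will not impose a common trough date.

Standard errors will be sqrt(p(1−p)/n). Forty females give a 95% margin near 15 points at 50% incidence, before vial variation, so closely ranked lines will be retested with fresh cohorts before mapping.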